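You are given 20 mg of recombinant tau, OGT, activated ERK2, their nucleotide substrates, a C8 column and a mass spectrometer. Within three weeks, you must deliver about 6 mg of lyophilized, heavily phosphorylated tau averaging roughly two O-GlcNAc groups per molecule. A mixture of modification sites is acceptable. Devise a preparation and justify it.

The task combines a fine separation with a reaction that multiplies the species present. A small retention difference that is usable between a few species may become useless among many overlapping ones, so timing matters.

OGT works incompletely, making fractionation necessary, and ERK2 creates the many species, which probably hide the sugar's shift. Starting with kinase raises glycosylation about 1.4-fold, but leaves no detectable C8 enrichment with which to improve on the crude product.

Tau should therefore be enriched while still unphosphorylated. Treat it at 0.8 mM with 10 µM OGT and 10 mM UDP-GlcNAc for three days at 31°C. Heat, centrifuge and fractionate, choosing fractions by mass. Desalt and reglycosylate the poor ones, then fractionate again, expecting about a third of the input in the combined pools. Because the sugar barely changes ERK2's total, finish by phosphorylating the desalted pool at 100 µM for five hours at 37°C.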